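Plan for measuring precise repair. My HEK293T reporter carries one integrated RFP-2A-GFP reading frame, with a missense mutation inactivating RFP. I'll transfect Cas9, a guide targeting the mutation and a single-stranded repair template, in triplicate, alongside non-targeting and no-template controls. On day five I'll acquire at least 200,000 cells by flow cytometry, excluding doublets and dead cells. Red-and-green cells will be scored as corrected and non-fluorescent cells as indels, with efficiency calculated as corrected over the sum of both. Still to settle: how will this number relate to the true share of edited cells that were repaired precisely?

GFP is lost only when an indel shifts the frame or introduces a stop. Most in-frame indels will leave cells green-only, indistinguishable from unedited cells, so they drop out of the denominator. Roughly a third of indels might be in frame, although this varies widely by guide. At that fraction, 20 corrected cells and 80 with indels would read as 20/(20 + 53), or about 27%, against a true 20%.

The number will therefore overestimate the precise share, and the planned controls won't reveal by how much. Report it as correction relative to correction plus frameshifts, subtract the non-targeting control's dark background, and sequence target amplicons from unsorted cells for the true proportion.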